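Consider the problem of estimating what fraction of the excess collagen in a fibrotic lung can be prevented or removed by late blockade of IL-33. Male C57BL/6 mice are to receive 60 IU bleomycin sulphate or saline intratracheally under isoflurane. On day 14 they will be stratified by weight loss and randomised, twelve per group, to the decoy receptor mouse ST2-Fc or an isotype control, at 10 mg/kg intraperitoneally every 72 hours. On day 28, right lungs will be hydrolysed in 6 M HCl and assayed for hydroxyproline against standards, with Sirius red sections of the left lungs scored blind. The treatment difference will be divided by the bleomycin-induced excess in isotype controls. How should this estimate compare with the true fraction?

The dose catches the eye, because 60 units of bleomycin would be lethal to a mouse if these were USP units. They are international units, however, and 1,000 IU is about one USP unit. The dose is thus 0.06 U, or roughly 2.4 U/kg in a 25 g mouse, an ordinary amount for producing fibrosis.

Randomising on day 14, after most of the acute inflammation, gives both arms comparable starting injury. Any spontaneous resolution also occurs in the isotype group, and the saline animals supply the normal collagen baseline. Hydroxyproline per whole right lung measures total collagen without distortion from oedema. A single endpoint cannot separate prevented deposition from removal, but the question asks for their sum.

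The estimate should therefore be close to the true fraction for this regimen, with no substantial bias in either direction. Bleomycin responses vary and this is a ratio of two differences, so twelve mice per group will give a fairly wide confidence interval, which should be reported with it.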